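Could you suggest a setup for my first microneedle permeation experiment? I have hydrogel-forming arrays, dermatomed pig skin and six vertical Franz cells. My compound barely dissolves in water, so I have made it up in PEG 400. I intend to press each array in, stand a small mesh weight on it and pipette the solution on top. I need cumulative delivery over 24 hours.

Replace the weight with a rigid, open steel grid clamped into the cell. The hydrogel barely swells in PEG 400 and needs water from the skin. Under a loose weight, needles can lift out before swelling, leaving replicates that deliver nothing.

Surround the array with a spacer ring about 0.5 mm thick for swelling room, and press the needles in for 30 seconds. Add the grid and donor chamber, clamp everything to the receiver, and only then add your solution. Evidence for that thickness is limited, so pilot it and confirm that the needles finish swollen and embedded.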